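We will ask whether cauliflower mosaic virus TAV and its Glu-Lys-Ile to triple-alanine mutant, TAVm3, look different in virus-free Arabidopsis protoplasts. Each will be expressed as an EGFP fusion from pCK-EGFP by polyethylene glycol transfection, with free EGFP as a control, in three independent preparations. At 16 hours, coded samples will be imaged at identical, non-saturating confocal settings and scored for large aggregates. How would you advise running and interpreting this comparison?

The final score depends on plasmid entering a cell, the fusion accumulating intact, and that cell surviving to be imaged. TAV is the matrix protein of viral inclusions and can assemble without other viral components, so virus-free protoplasts suit the question.

Polyethylene glycol delivers very different doses to individual cells, and aggregation depends on concentration. A less abundant mutant could therefore appear unable to assemble. This would require a systematic shortfall leaving little overlap between the two expression ranges, which is unlikely with a shared vector and widely varying uptake. Comparing cells of similar total fluorescence addresses it.

After translation, cleavage could release EGFP, giving diffuse fluorescence while unlabelled TAV assembles unseen. Most of the mutant would have to be cleaved to mimic loss of aggregates, and there is no particular reason to expect that from three substitutions. An anti-GFP immunoblot would settle it, provided whole cells are lysed in SDS, since a clearing spin could discard the inclusions.

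At imaging, a single section can miss an inclusion, and settings that keep bright bodies unsaturated can leave dispersed protein faint. This could hide mutant cells from the count, but only if cells are chosen by conspicuous fluorescence. Whole-cell stacks and a positivity threshold set against untransfected protoplasts, with chlorophyll emission excluded, make that loss small.

The comparison is sound and should proceed as planned. Define a large aggregate beforehand, for example as exceeding 2 micrometres, and report the fraction of intact, fluorescent cells containing one in each preparation, noting small foci and diffuse signal separately. Wild-type TAV should form large cytoplasmic bodies, while free EGFP should spread through cytoplasm and nucleus. Fewer large bodies with TAVm3 at comparable expression would show that the Glu-Lys-Ile motif promotes their formation under these conditions. It would not establish complete loss of self-association or predict behaviour during infection.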